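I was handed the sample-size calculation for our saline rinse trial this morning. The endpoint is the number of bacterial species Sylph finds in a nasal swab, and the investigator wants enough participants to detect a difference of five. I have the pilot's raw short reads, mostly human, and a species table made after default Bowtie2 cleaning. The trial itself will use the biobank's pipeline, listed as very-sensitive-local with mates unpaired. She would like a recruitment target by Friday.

My first instinct is to take the standard deviation from the existing table, but that table measures richness under a different filter. The biobank's host removal could shrink counts to about a third. Five species would then be a much larger share of the total, and the variance could change too.

I can't settle this with Bray-Curtis or a viral spike simulation, since both can look fine while rare bacteria vanish. Nor should I just divide by three, because that rough figure has a narrow evidence base.

I'll rerun the pilot against T2T-CHM13 with default end-to-end settings and with the biobank's settings, requiring both mates to survive. With Sylph held constant, I'll get each swab's loss from 1 − (sensitive count / default count). Then I'll estimate the mean, standard deviation and required enrolment separately for each version.

I don't know whether the missing species are real or false calls, so the protocol should report both counts. On Friday I'll bring both targets and ask which filter her five-species difference was meant for.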